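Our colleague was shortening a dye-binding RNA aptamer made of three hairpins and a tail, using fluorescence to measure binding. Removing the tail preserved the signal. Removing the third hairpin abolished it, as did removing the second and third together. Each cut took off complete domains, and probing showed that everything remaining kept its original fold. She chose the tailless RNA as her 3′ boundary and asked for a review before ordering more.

Her choice is sound. A run of inactive truncations can mislead when a partly removed, dispensable structure disrupts the core. In that case, one cuts past the whole structure and looks for restored activity. Her cuts already removed whole hairpins, and the remaining RNA folded normally, so there is no disruptive remnant to clear away. Taking off the next domain also brought no recovery. She should set the boundary from her shortest reproducibly active construct, the tailless RNA, and place the order as planned.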